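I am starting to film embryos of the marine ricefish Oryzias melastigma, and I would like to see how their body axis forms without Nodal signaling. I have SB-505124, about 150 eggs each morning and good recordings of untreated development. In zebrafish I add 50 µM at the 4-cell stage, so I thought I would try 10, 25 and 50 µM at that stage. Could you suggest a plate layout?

Vary the starting stage as well as the dose. In the related Japanese medaka, SB-505124 reportedly disintegrates embryos when given before the blastula stage, whereas just 7.5 µM given to blastulae causes missing somites, severe nervous system defects and frequent cyclopia. Your series could therefore miss the usable window entirely.

That timing is unconfirmed in your species, so cross 4-cell, early blastula and late blastula starts with solvent alone, 3.75, 7.5 and 15 µM. Score survival and defects separately, then choose a stage that preserves survival and the lowest consistently effective dose.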